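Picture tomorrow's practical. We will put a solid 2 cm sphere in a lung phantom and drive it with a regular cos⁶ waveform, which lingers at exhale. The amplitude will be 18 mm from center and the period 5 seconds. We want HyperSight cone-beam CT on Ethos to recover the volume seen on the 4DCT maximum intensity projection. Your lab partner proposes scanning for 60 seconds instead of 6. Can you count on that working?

Yes, for this setup you can. A 60-second scan closely recovers that volume for regular motion up to 20 mm amplitude, and you are inside that range. With 6 seconds, your contourable envelope collapses to little more than the sphere. You can lose about two-thirds of the internal target volume, far more than a faint inhale tail. Briefly visited positions probably appear in too few projections. So never define a free-breathing volume from a fast scan unchecked, or shrink one on that scan alone. Tomorrow, spend the full minute.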